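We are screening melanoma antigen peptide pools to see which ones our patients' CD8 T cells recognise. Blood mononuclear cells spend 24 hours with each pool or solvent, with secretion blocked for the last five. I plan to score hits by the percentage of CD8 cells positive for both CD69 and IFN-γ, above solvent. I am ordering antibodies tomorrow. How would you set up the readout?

Include CD3, TCRγδ, Vα7.2 and CD161. In day-long cultures, a real response can spread through IFN-γ to NK, γδ and MAIT cells, which may dominate your positives. They also gain CD69 and stay quiet in solvent, so both your safeguards miss them.

Keep live CD3+ singlets, reject TCRγδ+ and Vα7.2+CD161-high events, and only then score CD8 responses, treating solvent wells identically before subtraction. Alternatively, harvest at about eight hours. This effect is known for spike peptides and only plausible for tumour antigens, so compare both harvest times in a few patients.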